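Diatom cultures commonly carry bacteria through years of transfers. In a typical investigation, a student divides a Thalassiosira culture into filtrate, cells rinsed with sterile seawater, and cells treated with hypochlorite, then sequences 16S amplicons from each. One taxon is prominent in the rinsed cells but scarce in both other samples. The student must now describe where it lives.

Describe this taxon as closely associated, give its percentages before and after bleaching, and leave its location unresolved. Surface attachment fits the pattern, but even an endosymbiont supplying about one read in three can end up below one in twenty. Possible causes are an abundant extracellular stage or damage to DNA within the host, and replication excludes neither. Evidence for this behavior is limited, and the damage remains hypothetical. To decide, perform taxon-specific fluorescence in situ hybridization alongside an antisense control, and inspect confocal cross-sections for signal inside the diatom.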